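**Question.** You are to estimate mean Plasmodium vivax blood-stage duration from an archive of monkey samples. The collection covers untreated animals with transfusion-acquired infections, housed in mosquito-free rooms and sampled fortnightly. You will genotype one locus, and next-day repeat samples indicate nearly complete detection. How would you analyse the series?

**Model answer.** Intermittent sampling with a single identifier invites confusion between one lasting episode and several matching ones. In mosquito-acquired vivax, relapse models tend to split long infections, making the estimated duration a probable lower bound. That problem requires a source of new episodes for the model to invoke.

These animals have none. Dormant liver stages arise only from sporozoites, which transfused blood does not supply, and there are no mosquitoes to introduce them. Repeated detections of an allele therefore belong to one continuing blood infection.

I would fit the ordinary infection-history model without a relapse term, using Weibull durations and a detection prior from the repeat samples, and report the posterior mean with its credible interval.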